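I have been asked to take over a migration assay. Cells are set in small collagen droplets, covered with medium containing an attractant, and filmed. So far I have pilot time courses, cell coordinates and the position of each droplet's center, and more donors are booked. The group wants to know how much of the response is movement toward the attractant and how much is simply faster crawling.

My first instinct is to add equal attractant inside and outside, then subtract that control's outward movement. But matching what I add doesn't ensure matching free concentrations. If collagen holds some back, the control still points cells outward, and I would subtract real chemotaxis. A drift of 0.5 µm/min would cost half of a 1 µm/min response.

So I need four conditions per donor: attractant outside, inside, in both places and in neither. Outward velocity, v, is mean radial displacement per frame divided by the interval, and speed, s, is mean step length divided by the interval. I'll keep that interval constant and choose one window from the pilots.

For direction, I'll use v(outside) − v(neither), with confidence intervals across donors. Untreated cells should show almost no drift, and attractant inside should draw cells inward. For chemokinesis, I'll use s(both) − s(neither).

Adsorption is untested, and the drift is known from just one system, so I'll report my own v(both). If it shows no drift, subtracting it is reasonable after all.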